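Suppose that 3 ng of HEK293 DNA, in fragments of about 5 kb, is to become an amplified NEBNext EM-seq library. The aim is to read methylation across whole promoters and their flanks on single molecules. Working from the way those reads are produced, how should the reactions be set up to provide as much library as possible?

Each read descends from a strand that came through oxidation, denaturation and deamination fit for copying. Denaturation therefore affects yield, and for scarce, long fragments, 67% formamide at 80 °C outyields the customary 20% at 85 °C.

The volumes follow. A 20 µL mixture needs 0.67 × 20 = 13.4 µL of formamide, leaving 6.6 µL for oxidized, bead-cleaned DNA. Dilution to 100 µL gives about 13%, which APOBEC tolerates, making purification unnecessary. So hold the mixture at 80 °C for 10 minutes, chill at once, and add deamination reagents directly to 100 µL.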